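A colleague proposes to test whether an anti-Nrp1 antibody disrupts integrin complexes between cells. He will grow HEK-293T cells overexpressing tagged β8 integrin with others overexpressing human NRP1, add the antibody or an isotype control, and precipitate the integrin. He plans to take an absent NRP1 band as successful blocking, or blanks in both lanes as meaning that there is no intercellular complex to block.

Either reading could mistake an unsuitable baseline for an answer. Integrin-only cells recover no detectable neighbouring NRP1 even untreated. The band appears when they also express rat Nrp1, though only unquantified blots support this.

He should add that co-culture and blot specifically for human NRP1, normalized to recovered integrin. Empty-vector neighbours will reveal cross-reaction, and separately prepared, combined lysates will reveal binding after lysis. He should judge blocking only in a mix whose isotype-treated sample shows a band that both controls lack.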